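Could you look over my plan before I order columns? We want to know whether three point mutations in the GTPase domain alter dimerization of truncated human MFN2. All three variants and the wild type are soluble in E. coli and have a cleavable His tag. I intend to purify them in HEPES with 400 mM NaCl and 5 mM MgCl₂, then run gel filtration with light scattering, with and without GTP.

Change your early buffers first. In the ones you propose, MFN2 keeps nucleotide from the bacteria and comes out largely as a long-lived dimer. You could mistake differences in carryover for differences in GTP response.

For all four proteins, raise the salt and withhold magnesium until the last column. Do both, since their separate effects are unknown. Work at 4 °C in HEPES at pH 7.5 with 2.5 mM β-mercaptoethanol. Use 1 M NaCl for lysis, nickel washing and elution, then cleave the tag during overnight dialysis against 800 mM NaCl. Remove the protease and pass the protein over nickel again, recovering it with wash buffer. Finally, gel-filter into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

Accept each batch only if it measures roughly 50 kDa untreated and HPLC of a denatured sample finds no GDP or GTP. Then incubate 50 µM protein with 500 µM GTP for two hours at room temperature. The wild type should dimerize, giving you a reference for the mutants.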